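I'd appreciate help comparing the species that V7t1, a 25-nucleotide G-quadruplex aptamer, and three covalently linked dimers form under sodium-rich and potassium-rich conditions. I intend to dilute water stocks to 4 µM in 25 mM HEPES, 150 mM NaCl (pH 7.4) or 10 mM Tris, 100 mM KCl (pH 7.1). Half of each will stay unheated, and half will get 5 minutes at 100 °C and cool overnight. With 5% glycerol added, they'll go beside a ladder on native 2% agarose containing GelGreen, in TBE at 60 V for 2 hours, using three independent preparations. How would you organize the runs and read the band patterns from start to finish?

G-quadruplexes fold around metal ions held between or within their guanine quartets. Potassium and sodium fit differently, so they can favour different folds and degrees of association, which a native gel separates by size, shape and charge. Tris and HEPES can associate weakly with DNA, but neither fits that channel, and the metal ions outnumber them six- to tenfold. They are unlikely to determine your bands, so your two solutions suit the comparison.

For each preparation, make all 16 samples: four constructs, two solutions and two treatments. Hold the unheated halves overnight while the others cool. Add glycerol and load equal volumes on one gel, grouping each construct's four conditions, with flanking ladders. Keep the gel cool, watch that these small DNAs stay on it, and image below saturation. Repeat for the other two preparations.

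Read V7t1 first. Its fastest band is probably monomer, while a slower band near the covalent dimers suggests two associated strands. For the linked constructs, the fastest band is probably one molecule, with slower bands indicating larger assemblies. Smears suggest mixed or exchanging species. Use the duplex ladder to align gels, since it won't size quadruplexes accurately.

Then compare band fractions within lanes. Slow bands lost on annealing indicate kinetically trapped assemblies, while those that persist or appear are stable or re-form on cooling. Differences between solutions that recur in all three preparations show which species the sodium-rich and potassium-rich conditions favour.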